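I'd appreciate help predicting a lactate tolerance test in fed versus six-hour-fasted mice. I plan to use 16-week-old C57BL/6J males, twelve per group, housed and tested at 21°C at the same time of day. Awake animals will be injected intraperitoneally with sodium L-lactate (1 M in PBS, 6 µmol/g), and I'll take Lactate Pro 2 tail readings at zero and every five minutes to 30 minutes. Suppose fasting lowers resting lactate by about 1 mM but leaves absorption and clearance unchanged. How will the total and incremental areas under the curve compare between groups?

Each curve can be treated as resting lactate plus an excursion caused by the injection. Total area includes both, whereas incremental area subtracts each mouse's own time-zero value. With the same dose per gram, absorption and clearance, the excursions should match, provided that the baseline difference persists through the test.

One concern is that 1 M sodium lactate is strongly hypertonic, at roughly 2 osmol/L, and might provoke endogenous lactate production. A 30 g mouse receives only 180 µl, however. Spread through body water, that load would raise osmolality by several percent at most. Irritation and handling could add some lactate through adrenergic glycogen breakdown, but both groups experience them, so only a difference between their responses matters. Fed mice have more liver glycogen, but muscle glycogen, the more direct source of stress lactate, is largely preserved after six hours. The difference would need to average about 1 mM throughout the test to rival the baseline effect, and it is likely to be considerably smaller.

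The meter's 25 mM ceiling could also compress the curves if the peaks reached it. A dose of 6 mmol/kg distributed in roughly 0.6 L/kg gives a rise of about 10 mM before any clearance. Gradual absorption and rapid metabolism should reduce that, so readings starting from a few millimolar should stay comfortably in range.

The fasted curve should therefore run roughly parallel to the fed curve and about 1 mM below it. Its total area will be smaller by about 1 mM × 30 min, or 30 mM·min, while the incremental areas will be essentially equal. The lower total area would reflect the lower resting concentration and would not indicate better lactate clearance.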